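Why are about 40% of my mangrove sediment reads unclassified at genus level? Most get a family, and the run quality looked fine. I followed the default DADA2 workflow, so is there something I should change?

Probably nothing is wrong. Leaving 40% of reads without a genus is ordinary for mangrove sediment, where many lineages have no named genus, and a short 16S fragment cannot always separate those that do. Getting families for most reads fits that explanation.

The one change I'd make is to use the latest DADA2-formatted SILVA training set if yours is older. Then rerun assignTaxonomy with outputBootstraps = TRUE and BLAST the 20 most abundant unassigned ASVs. If their close matches are all uncultured sediment clones, with type strains below about 95% identity, the references are the limit. If they match several genera almost equally well, the amplicon is too short to decide. A near-perfect match to just one genus suggests a gap in your training set.

Keep minBoot at its default of 50, which is already permissive, because lowering it mostly adds unreliable names. For a second opinion, try a GTDB training set, which gives placeholder genera to many uncultured groups. Full-length 16S helps with ambiguous matches, but cannot supply missing references.

Otherwise, run diversity and differential abundance analyses on ASVs, plot composition by family, and use labels such as "unclassified Desulfobulbaceae". If you merge by genus in phyloseq, set NArm = FALSE in tax_glom, or it will silently discard that 40%.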